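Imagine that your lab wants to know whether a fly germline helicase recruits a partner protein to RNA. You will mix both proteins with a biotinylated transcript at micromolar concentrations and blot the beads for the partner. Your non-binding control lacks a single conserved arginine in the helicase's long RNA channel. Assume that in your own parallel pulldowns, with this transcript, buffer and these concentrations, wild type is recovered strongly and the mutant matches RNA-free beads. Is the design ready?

Now, a control that rests on one residue deserves a second look. Take a single backbone contact out of a long channel, and you can still get a band much like wild type, even from a mutant that is badly impaired in cells. The UPF1 helicase domain carrying R843C can do this at micromolar concentrations. What one laboratory finds with such a mutant is not always what another finds, and that is why you compare it with wild type and empty beads at your own bench.

But look at what I gave you. That very comparison is among our assumptions. The transcript is the same, the buffer is the same, and so are the concentrations. Wild type comes down, so the assay works, and the mutant sits at background, which is just what we ask of a non-binding control.

Do you need a dissociation constant? You would if you wanted to say how much weaker the mutant is, but your question concerns recruitment. So keep the mutant as your control and run the partner experiment.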